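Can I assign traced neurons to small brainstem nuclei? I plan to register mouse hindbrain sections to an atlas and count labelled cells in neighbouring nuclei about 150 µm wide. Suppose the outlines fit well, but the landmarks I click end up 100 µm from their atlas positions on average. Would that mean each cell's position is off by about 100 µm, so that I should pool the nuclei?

That number alone can't tell you. It combines registration error with your error in clicking landmarks, and provided the clicks only score the alignment, your error doesn't move the cells. In accurately registered simulated hindbrain, an expert's error can be several times the algorithm's. The same may be true of real sections, and clicking again won't uncover a habitual offset.

Before pooling, slice the atlas obliquely at your spacing, apply small rotations, shifts and warps from real registrations, and alter the contrast. Save the transforms without looking at them. Click the same landmarks as in your tissue, 20 well-scattered ones, and register the stack. Record your error and the algorithm's against the true mapping, plus the combined score.

If your own error is near 100 µm, the real score is probably near your marking limit. If it is far smaller, examine the real overlays for misregistration or ambiguous anatomy. If it is clearly larger, rework the simulation.

Don't use the simulated algorithm error as your cells' error bar, since it is probably optimistic. Keep the counts separate but provisional, and if your marking looks limiting, try better landmarks or fiducials before deciding to pool.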